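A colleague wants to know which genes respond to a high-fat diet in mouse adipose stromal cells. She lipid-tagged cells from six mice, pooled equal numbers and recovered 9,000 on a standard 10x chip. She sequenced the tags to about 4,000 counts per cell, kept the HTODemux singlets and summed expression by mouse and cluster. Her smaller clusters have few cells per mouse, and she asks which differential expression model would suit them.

Revisit the singlet list before modeling. HTODemux and GMM-Demux can discard more real singlets as doublets when tags are sequenced deeply, which may have thinned her clusters. Her loading predicts 9 × 0.8% × 5/6 = 6% between-mouse doublets. She should compare her calls with that and, being well beyond 100 counts per cell, reassign with deMULTIplex2 or demux_tags. Support for this effect is limited, but downsampling her tags will test it.

Before rebuilding the sums, she should confirm that doublets are not now scarce, as hashSolo or permissive hashedDrops can make them, nor unassigned cells plentiful, as default hashedDrops can leave them.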